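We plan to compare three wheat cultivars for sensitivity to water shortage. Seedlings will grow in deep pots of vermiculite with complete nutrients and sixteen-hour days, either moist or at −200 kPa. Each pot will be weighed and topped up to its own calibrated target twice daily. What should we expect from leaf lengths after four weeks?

Vigorous cultivars could dry their pots further than the others, but your individual top-ups keep that in check.

Withholding water can also alter a medium mechanically, so that one stress gets blamed for another's damage. Loamy sand dried this far can reach about 1 MPa from 0.3, and since 0.75 MPa stunts well-watered wheat, rankings there may largely reflect impeded roots. For that to happen, the medium must strengthen appreciably, and vermiculite barely does.

Expect any shortening of leaves to reflect mainly water shortage, though its size and the cultivar order can't be foretold. Run the experiment as written, express each cultivar's leaf length as a fraction of its moist control, and read the largest proportional loss as the greatest sensitivity.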